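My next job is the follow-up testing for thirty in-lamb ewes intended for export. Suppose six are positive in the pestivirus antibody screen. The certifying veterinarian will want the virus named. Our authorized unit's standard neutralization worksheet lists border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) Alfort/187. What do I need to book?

One serum can give very different titers against two CSFV strains. Ewes with the related Italian ovine pestivirus neutralize genotype 2 strongly, while genotype 1, our Alfort/187, generally trails BDV. I could wrongly certify BDV. That pattern is known around six weeks after experimental infection of pregnant ewes, though these infections might be older. I need genotype 2 immediately, plus the ovine virus if available. Should either far outrank BDV and BVDV, I still couldn't exclude CSFV and will contact the veterinary authority. I'm booking Diepholz alongside the standard three for every reactor.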